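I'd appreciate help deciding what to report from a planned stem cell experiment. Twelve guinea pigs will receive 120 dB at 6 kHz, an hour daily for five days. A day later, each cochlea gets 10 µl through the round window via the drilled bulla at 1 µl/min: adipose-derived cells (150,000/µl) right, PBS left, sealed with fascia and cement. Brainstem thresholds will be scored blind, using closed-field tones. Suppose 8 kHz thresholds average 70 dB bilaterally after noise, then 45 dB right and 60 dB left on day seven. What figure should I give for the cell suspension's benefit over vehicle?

The treated ears improve by 25 dB, from 70 to 45, while the vehicle ears improve by 10 dB, from 70 to 60. Both undergo the same noise, drilling, injection and sealing, so the left ear captures spontaneous recovery together with the cost of surgery. Only the additional improvement belongs to the suspension.

One possible complication is transfer between ears. Ten microlitres exceeds the roughly 5 µl guinea pig scala tympani, so some suspension may pass through the cochlear aqueduct into cerebrospinal fluid and towards the opposite cochlea. However, it would be diluted in hundreds of microlitres, and only a small fraction would enter the left ear. That fraction would need to produce several decibels of recovery to matter, which is unlikely, and it would make the measured benefit conservative.

Another is that the better ear could generate the response when the poorer ear is tested. This requires the asymmetry to approach the interaural attenuation, roughly 40 dB or more with well-sealed closed-field delivery. A 15 dB gap is comfortably below that, so the left threshold can be taken as its own.

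The figure to report is a 15 dB benefit over vehicle at 8 kHz on day seven. Calculate the right-ear improvement minus the left-ear improvement for each animal, and give the mean with a 95% confidence interval from those twelve paired differences, showing the 25 dB and 10 dB recoveries alongside it.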